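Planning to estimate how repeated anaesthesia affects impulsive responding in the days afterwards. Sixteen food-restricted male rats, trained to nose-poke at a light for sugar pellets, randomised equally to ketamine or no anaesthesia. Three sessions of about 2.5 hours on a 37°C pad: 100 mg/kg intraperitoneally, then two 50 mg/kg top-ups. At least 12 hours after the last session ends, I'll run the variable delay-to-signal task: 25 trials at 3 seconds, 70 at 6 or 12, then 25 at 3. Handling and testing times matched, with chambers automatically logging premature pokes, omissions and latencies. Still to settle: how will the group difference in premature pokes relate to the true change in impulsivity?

The group difference should be a fair estimate of the change in impulsive responding caused by the repeated ketamine sessions, subject to ordinary sampling error.

Leftover ketamine could in principle reduce premature pokes by making rats drowsy or less interested in pellets, but the timing is against it. Its half-life in rats is roughly an hour or two, so even 12 hours allows about six or more half-lives, leaving around a percent or less. Norketamine is weaker and also largely cleared by then. Food restriction keeps both groups motivated, and the warming pad protects against hypothermia slowing recovery. A sluggish or uninterested rat would also omit more trials and respond more slowly, which the chambers already record.

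Randomisation and matched handling and testing times support a direct comparison. I will compare premature pokes per second of waiting in each block, with the long delays reflecting delay tolerance and the final 3-second block showing carry-over from them. With eight rats per group, I will report confidence intervals, since a modest effect could be missed.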